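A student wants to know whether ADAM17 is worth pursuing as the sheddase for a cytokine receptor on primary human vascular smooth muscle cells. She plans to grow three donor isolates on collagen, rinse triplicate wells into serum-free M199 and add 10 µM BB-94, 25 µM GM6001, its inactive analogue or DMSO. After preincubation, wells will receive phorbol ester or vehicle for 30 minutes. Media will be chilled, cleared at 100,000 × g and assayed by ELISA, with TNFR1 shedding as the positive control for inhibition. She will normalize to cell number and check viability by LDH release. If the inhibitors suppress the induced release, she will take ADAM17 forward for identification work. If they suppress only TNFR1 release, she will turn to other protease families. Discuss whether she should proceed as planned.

The most serious way for this experiment to mislead would be for the inhibitors to block release convincingly when ADAM17 is not responsible. BB-94 and GM6001 inhibit many metalloproteinases, including ADAM10 and the matrix metalloproteinases that smooth muscle cells can activate on collagen. Neither the inactive analogue nor TNFR1 would distinguish among them. However, a positive result only sends ADAM17 forward for identification, and rapid, phorbol-induced, hydroxamate-sensitive shedding makes it the sensible first candidate. The inference is no stronger than the evidence.

Another possibility is that the ELISA detects receptor that was never cleaved. Phorbol ester can promote vesicle release, and damaged cells shed membrane fragments. Clearing at 100,000 × g removes most such material, while LDH reports injury. A secreted splice variant would remain in the supernatant, but thirty minutes allows little new synthesis, and release from stores should not respond to these inhibitors. It is therefore unlikely to implicate ADAM17 falsely.

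A wrong negative would be costlier, because she would abandon the right family. That could happen if the compounds were degraded, bound by serum or too dilute. Here the medium is serum-free, both concentrations are well above those needed to inhibit ADAM17, and TNFR1 demonstrates inhibition of an ADAM17 substrate in the same cells. Low receptor abundance could leave the signal below detection, but that would appear as a lack of measurable induction, which is readily distinguished from induced release that resists inhibition. Phorbol ester might also favour a different enzyme from a physiological stimulus, although that question belongs to the later work.

None of these risks is likely to overturn the limited decision being made. The short collection, vesicle clearance and internal positive control cover the plausible artefacts, and the remaining uncertainty about enzyme identity is what the next stage will address. She should proceed as planned, with fairly high confidence that the result will show whether ADAM17 deserves further effort.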